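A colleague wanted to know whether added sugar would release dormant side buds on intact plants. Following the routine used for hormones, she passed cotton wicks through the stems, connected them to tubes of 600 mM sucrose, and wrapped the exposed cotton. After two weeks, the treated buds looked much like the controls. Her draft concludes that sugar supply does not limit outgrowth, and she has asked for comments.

Sugar at 300 mM or more can crystallize along a cotton wick even when the wick is protected from drying. Her plants may thus have received much less than intended, and the conclusion does not yet follow. Wicks suit hormones and sugar up to 200 mM, but lowering the dose would answer a different question. She should repeat the experiment with plant tissue in direct contact with the solution.

1. Fill a 1.5 mL tube with 600 mM sucrose (205 g/L), and support it beside the leaf at the target node.
2. Take off every leaflet except the two closest to the stem. Immerse the freshly cut tip of the rachis, the central stalk, without delay to limit air entry.
3. Replenish the solution so that the tip never emerges.
4. After seven days, cut away 0.5 cm to expose a fresh absorbing surface and reimmerse immediately. Do this sooner if weighing against an evaporation blank shows that uptake has stopped.
5. Give controls mannitol at equal osmolarity by the same route, provided the species does not metabolize it. Do not pool these data with the wick results, because the injuries differ.
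6. Confirm that buds can respond by supplying 50–500 µM benzylaminopurine through a wick in a 0.5 mm hole about 5 mm below the node.
7. Provide about 3% of the sucrose as ¹³C-sucrose. On days four and eight, sample the bud's internode and both neighbors. Calculate δ¹³C (‰) = (R/0.0112372 − 1) × 1000, with R the ¹³C:¹²C ratio. Values above those of water-fed plants show delivery to the stem. Claims about bud import require bud samples.

Support for this procedure comes from one rose cultivar, and the crystallization has not been quantified. She should verify second-week uptake and pilot any other species, using the petiole for simple leaves. Even well-delivered sugar may leave buds dormant in dim light, so her conclusion must specify the lighting.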